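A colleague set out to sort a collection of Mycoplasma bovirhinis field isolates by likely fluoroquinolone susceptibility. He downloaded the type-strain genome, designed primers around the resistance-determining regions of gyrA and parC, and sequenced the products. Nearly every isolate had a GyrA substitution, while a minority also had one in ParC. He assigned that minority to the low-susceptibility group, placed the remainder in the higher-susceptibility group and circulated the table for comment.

The higher-susceptibility assignments are not yet supported. This species often carries parC′, a divergent homolog that needs its own primers, and the relevant Ser80 change may occur there alone. Ordinary parC is usually present too and reads as wild type, so nothing looks wrong. Where parC′ is common, this design can overlook around half of the mutants.

He should begin by finding all the homologs. That means searching field-isolate genomes with the ParC protein, using tblastn with genetic code 4, and separating divergent hits from GyrA. ParC′ is about 76% identical to ParC, whereas proteins within a type share at least 95%. If the available genomes lack it, he should sequence an isolate with a high minimum inhibitory concentration (MIC) and wild-type or unamplifiable parC.

Next he needs three primer pairs, one each for gyrA, parC and parC′. Products should be 450–550 bp and include GyrA codons 70–90 or ParC codons 67–87, numbered as in Escherichia coli. Because the central region is conserved, the 3′ ends must sit on flanking differences. Sequencing products from an isolate with both homologs will confirm specificity.

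Every isolate then gets all three reactions. Cultures must be cloned, since mixtures can merge genotypes and M. verecundum can cross-amplify with parC′ primers. With working controls, one absent homolog is acceptable, but two failures leave no valid result.

The revised table should assign low susceptibility to a GyrA Ser83 substitution plus a Ser80 substitution in either or both homologs. Higher susceptibility requires wild-type sequence in every ParC homolog present. Anything else needs an MIC.

Finally, he should compare some calls with MICs, including parC′-only mutants and predicted susceptible isolates. Agar enrofloxacin values can overlap around 2–4 µg/mL, but unexplained high values warrant looking for another copy. This check matters because the evidence for parC′ is associative and comes from Japan alone. Clinical breakpoints are not established.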